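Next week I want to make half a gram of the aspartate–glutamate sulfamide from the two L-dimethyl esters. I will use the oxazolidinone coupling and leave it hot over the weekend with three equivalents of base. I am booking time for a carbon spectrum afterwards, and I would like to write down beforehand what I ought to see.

I could see two sets of signals, because this route can give a diastereomer mixture even though I am starting with L esters. The mass would look right regardless. Before calling anything an impurity, I will spike in a reference made with D-glutamate ester, check that it resolves, and see whether the extra lines grow. If there is only one diastereomer, I keep the route. If there are two and my esters prove enantiopure, I will try the whole sulfamoyl chloride procedure, with base-free activation, brief mild coupling and room-temperature hydrolysis, and remeasure.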